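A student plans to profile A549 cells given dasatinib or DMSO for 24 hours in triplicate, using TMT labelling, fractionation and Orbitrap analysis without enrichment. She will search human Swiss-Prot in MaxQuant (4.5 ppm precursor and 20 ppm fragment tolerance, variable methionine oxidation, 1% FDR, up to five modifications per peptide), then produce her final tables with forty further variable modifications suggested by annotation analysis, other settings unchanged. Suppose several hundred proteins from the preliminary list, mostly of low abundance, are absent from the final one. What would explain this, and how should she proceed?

A search engine compares each spectrum with every candidate peptide that fits its precursor mass. Each variable modification adds alternative forms of every peptide containing a suitable residue, and these alternatives combine. As a rough illustration, a peptide with fifteen modifiable positions, one possible modification at each and up to five allowed at once, has about 5,000 forms. More candidates give more high-scoring chance matches, including decoys, so a higher score is needed to maintain a 1% FDR.

Is the expansion large enough to cost hundreds of proteins? One or two extra modifications would usually have a modest effect, but forty, with five allowed per peptide, can enlarge the search by orders of magnitude. The 4.5 ppm tolerance does not rescue this, because many combinations have identical or nearly identical masses. Without enrichment, most of the added forms will also be too scarce to detect, so she gains few true matches in return.

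The enlarged search therefore explains the loss. Genuine but weak matches fall below the stricter threshold or are outscored by incorrect modified candidates. Abundant proteins survive with reduced coverage because they have many good peptides, while scarce proteins supported by one or two disappear. The spectra are the same in both searches, so the disappearance says nothing about dasatinib and does not show that the original identifications were false. She can confirm the cause by comparing score cutoffs and following the lost proteins' spectra through both searches.

She should base her protein tables and dasatinib–DMSO comparison on the restricted search, with the appropriate TMT and cysteine alkylation settings, methionine oxidation and optionally protein N-terminal acetylation. Other modifications should be explored separately, a few at a time or in a dependent-peptide search, with error rates assessed for the modified peptides themselves. If she wants dasatinib's effects on kinase signalling, she needs phosphopeptide enrichment, ideally for phosphotyrosine.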